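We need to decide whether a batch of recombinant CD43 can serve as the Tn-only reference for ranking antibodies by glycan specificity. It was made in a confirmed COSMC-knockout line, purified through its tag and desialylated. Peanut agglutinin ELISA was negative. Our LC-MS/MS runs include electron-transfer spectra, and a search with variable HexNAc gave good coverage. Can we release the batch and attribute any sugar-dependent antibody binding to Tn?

That attribution requires Tn to be the only glycan present, so trace how the evidence arose.

The cell attaches GalNAc, giving Tn (+203.0794 Da). C1GALT1 adds galactose (+162.0528 Da), giving core 1 (+365.1322 Da). Deleting COSMC removes only this enzyme's chaperone, and a little core 1 may persist unseen by peanut agglutinin. The software then reports only compositions it was offered. Your result would therefore read as pure Tn either way, and an antibody binding a core 1 glycoform could be misclassified.

Before release, repeat the search with both HexNAc and Hex1HexNAc1 variable on serine and threonine, allowing mixtures and full occupancy. Support new matches with the m/z 366.140 ion and a 162.0528 Da offset from the all-Tn precursor. Use electron-transfer fragments to distinguish core 1 plus Tn from galactosylated core 3, which has equal mass.

Residual core 1 is not found by every laboratory, so judge this batch by its spectra. For a reference that must lack core 1, produce CD43 in C1GALT1-knockout cells and verify it by MS.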